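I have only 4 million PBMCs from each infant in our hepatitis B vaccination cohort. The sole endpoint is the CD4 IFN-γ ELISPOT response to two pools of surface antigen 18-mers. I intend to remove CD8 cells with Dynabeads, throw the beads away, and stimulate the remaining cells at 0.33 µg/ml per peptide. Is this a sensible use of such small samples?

Your only endpoint is CD4, so the beads carry away nothing you need to measure. Discarding them is wasteful when a small sample must also provide a CD8 result, because the attached cells can be plated directly. Here, keeping them would gain you no CD4 wells.

Proceed with the ordinary depletion and your planned dose. Take up the unbound cells in 0.8 ml and distribute 100 µl into eight wells, covering both pools, solvent and mitogen in duplicate. After 24 hours, develop the plate, subtract background and express results per 500,000 input PBMCs.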